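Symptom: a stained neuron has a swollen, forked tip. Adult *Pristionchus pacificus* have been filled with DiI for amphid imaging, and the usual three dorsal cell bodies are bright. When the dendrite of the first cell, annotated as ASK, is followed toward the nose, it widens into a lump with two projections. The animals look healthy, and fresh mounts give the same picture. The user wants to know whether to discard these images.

Likely cause: this is a normal ADF ending under the wrong name. The *C. elegans* trio reads ASK, ADL, ASI from front to back. In *P. pacificus*, ASI stays dark while the putative ADF takes up dye, giving ADF, ASK, ADL. The rows look alike, yet every borrowed label is wrong.

Remedy: keep the images and identify the cells independently of their tips. Look for the axon that skips the amphid commissure, joins the nerve ring laterally and splits into dorsal and ventral branches. It belongs to ADL and should lead to the last cell. Do not search for ADL by paired cilia, because it has only one in this species. Label the next cell forward ASK and the first ADF.

If axons are faint, add DiO, which fills only ADL within the row. A *Ppa-odr-3* reporter should mark the middle cell, as well as the unstained putative AWA.

Two cilia on a bulbous base are expected for the first cell. Its homology remains provisional and says nothing certain about function.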